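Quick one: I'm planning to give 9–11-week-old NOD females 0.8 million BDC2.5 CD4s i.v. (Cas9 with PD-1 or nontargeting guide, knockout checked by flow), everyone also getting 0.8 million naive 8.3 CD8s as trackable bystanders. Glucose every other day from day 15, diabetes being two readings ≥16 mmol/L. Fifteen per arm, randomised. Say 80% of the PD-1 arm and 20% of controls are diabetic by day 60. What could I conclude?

The proposed result is 12 of 15 mice against 3 of 15, a difference of 60 percentage points, with a two-sided Fisher's exact p of about 0.003.

The main concern is that 8.3 cells recognise the beta-cell antigen IGRP and can kill beta cells. If roughly 10% engraft, each mouse gains about 80,000 potential effectors, far more than its natural naive pool of that specificity. However, both arms get the same dose, so these cells cannot create the difference on their own. They could obscure it by driving nearly all mice to diabetes, but the controls show that this has not happened. At day 60 the mice are about 18–20 weeks old, when 20% incidence is within the range expected for untreated NOD females. The 8.3 cells may well contribute once they receive stronger CD4 help, but that would be a consequence of the edit.

Timing is a smaller concern. BDC2.5 cells can cause diabetes within one or two weeks when strongly activated, so some mice could already be hyperglycaemic on day 15. Such diabetes generally persists, so they would still count towards day-60 incidence, although their onset dates would be unknown. Starting checks around day 5 would capture those dates and avoid leaving sick mice unnoticed.

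The supported conclusion is that disrupting PD-1 in the transferred BDC2.5 CD4 cells increases diabetes incidence by day 60 in NOD females also given 8.3 cells. PD-1 on that CD4 population therefore restrains disease in this setting. The estimated risk is fourfold higher, although its size is imprecise with fifteen per arm. The result does not establish whether the CD4 cells cause the damage themselves or act through CD8 cells. Claiming that the 8.3 cells are required, or dispensable, would need the same comparison without them.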